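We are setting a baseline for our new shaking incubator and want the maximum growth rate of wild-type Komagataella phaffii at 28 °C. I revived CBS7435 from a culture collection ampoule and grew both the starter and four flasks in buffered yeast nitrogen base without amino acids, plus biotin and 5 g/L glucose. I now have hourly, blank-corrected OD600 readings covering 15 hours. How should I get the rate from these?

The usual first move is to fit ln(OD) against time, and here that is right. Medium without amino acids can understate the rate of X-33, which is sold as wild type but carries a defective His4 (C557G) and over 70 other mutations from GS115. That strain needs histidine in both starter and main culture. You used CBS7435, also called Y-11430, the unmutagenized ancestor with intact HIS4, so you need no supplement. Fit each flask's exponential stretch and report the mean slope and standard deviation with the strain, medium and temperature.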